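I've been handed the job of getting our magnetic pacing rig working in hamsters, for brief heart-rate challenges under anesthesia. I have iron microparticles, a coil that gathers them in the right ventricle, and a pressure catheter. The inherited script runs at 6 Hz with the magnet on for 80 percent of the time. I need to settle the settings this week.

That leaves only about 33 ms off. I'd keep the iron but probably get hardly any capture, since it apparently has to loosen and hit the wall afresh for every beat. After steady collection, I'll use 40 ms square pulses and leave the remaining 127 ms at a measured zero. I mustn't add a holding current when pacing fades, because that pins the particles again. Some washout is the cost of pacing at all. These timings are extrapolated from limited rat work, so I'll compare pressure capture under both scripts on one injection.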